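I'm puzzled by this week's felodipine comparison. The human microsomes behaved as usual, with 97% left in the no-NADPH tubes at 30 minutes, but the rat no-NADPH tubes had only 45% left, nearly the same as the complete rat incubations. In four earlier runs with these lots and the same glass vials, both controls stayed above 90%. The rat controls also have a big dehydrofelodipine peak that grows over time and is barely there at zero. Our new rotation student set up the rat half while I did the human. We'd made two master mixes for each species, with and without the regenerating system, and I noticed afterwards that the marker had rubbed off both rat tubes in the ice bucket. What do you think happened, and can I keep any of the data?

Almost certainly the rat controls got the regenerating system, most likely because the complete mix was used for both sets once the labels had gone. Dehydrofelodipine is the normal P450 product, and it grew while parent fell at about the full rate. A straight swap doesn't fit, because the supposedly complete tubes would then have been stable. The other possibility is that regenerating system got into both mixes, through a double addition or a shared tip. Light can also oxidise felodipine, but the clean human controls and earlier runs argue against it.

Keep the human data. Mark the rat controls as invalid and don't correct against them, since that would erase real metabolism. The complete rat incubations are usable provisionally, relative to their own time zero, if they match your four earlier runs, but I'd repeat them before reporting the comparison.

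Here is what I'd do next:

1. Ask the student to walk you through the setup, without blame, since anyone could confuse two unmarked tubes. If one leftover mix is nearly empty and the other untouched, you have your answer.

2. If the mixes survive, compare diluted aliquots at 340 nm, spinning out any microsomes first. NADPH in both points to a double addition or carryover, although a negative means little in an old mix.

3. Repeat the rat half with fresh mixes, in duplicate or triplicate, with and without the regenerating system at your usual time points. Add a human pair to link the runs, and protect everything from light. Controls back above 90% settle it.

4. If the loss returns, use fresh buffer and a new microsome aliquot, and add heat-inactivated and buffer-only tubes. Loss only in active microsomes suggests stray cofactor, while loss in all of them points to chemical oxidation.

For future runs, use different coloured tubes for the two mixes, label the caps, and dispense the controls before opening the complete mix.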